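To learn whether a nitric oxide donor alters receptor signaling in brain sections, pharmacologists need a matching solution that lacks the active ingredient. An old, decayed stock seems ideal. Yet aged S-nitrosocysteine can all but silence the receptors, including one that fresh stock enhances, probably through decomposition products that remain unidentified.

Electrophysiologists, wanting a clean baseline for the proton channel Hv1, add chelators to capture stray zinc. In cultured cells these make the channel easier to open, and the activator albumin then appears useless, probably because its work is already done. The chemistry differs, but each experiment measures from a starting line that its own control has moved.

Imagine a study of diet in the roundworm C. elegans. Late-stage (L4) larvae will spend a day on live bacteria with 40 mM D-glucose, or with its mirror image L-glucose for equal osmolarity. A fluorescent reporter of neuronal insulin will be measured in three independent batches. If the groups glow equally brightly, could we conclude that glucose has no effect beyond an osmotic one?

Like the old stock, L-glucose lacks one known activity, since worms don't metabolize it. Like the chelator, it may nevertheless push in the treatment's direction. For this reporter it does: both sugars reduce the signal, while the same concentration of sorbitol does not. How they do so is unsettled. Equal brightness could thus conceal a fall of about half, and the conclusion would be wrong.

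L-glucose answers a question about metabolism, and should never carry the osmotic argument alone. From the outset, add plates with water and with 40 mM sorbitol, and test each glucose against sorbitol directly. If both lower the signal and sorbitol stays near water, the evidence favors glucose itself, independently of its metabolism. Because live bacteria can consume D-glucose and sorbitol, repeat all four conditions on killed bacteria.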